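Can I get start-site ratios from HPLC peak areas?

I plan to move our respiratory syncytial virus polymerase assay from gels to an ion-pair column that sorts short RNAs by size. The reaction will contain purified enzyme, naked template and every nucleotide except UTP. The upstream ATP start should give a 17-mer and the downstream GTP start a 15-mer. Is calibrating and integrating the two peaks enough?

That ratio could credit the upstream start with a whole peak it never made. Without UTP, this enzyme produces some downstream RNA of upstream length, probably by passing the first stop. The effect is known from gels, so expect it in other size separations too.

Run matched γ-32P GTP and body-labeled reactions, skip phosphatase, and count both peaks. Only GTP-initiated RNA keeps the γ label. Use the body-label ratio to judge whether you could detect it in the 17-mer. Call that peak upstream if the label is convincingly absent, and otherwise report its share as a maximum.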